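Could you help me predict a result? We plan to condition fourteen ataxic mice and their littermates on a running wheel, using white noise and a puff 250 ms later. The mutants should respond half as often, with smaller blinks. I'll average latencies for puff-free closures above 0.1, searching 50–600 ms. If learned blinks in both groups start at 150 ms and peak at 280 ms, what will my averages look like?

Notice that you are applying one cutoff to groups with unequal amounts of real responding. A pooled figure depends on the mixture of events behind it, and can move although neither kind of event changes. Biochemists meet this when proteasomes cut and rejoin peptides. Short peptides seem especially prone to rejoining, probably just because more of their products contain an original end.

Your mixture consists of learned blinks and small random lid movements that also clear 0.1. The mutants will have proportionally more of the latter, which average 325 ms if evenly spread. Each ten percentage points of contamination would add about 18 ms to onset and 5 ms to peak. Expect the mutants to look late and erratic despite normal timing.

So adjust for every trial's amplitude in your main analysis, fitting this once for onset and once for peak:

`latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Don't centre amplitude within mouse or group. Graph it against latency, where big blinks should peak near the puff time and tiny ones anywhere, and make sure the genotypes share a range of sizes. Finally, refit without amplitude, and treat a delay found only in that fit as possibly due to weak learning.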